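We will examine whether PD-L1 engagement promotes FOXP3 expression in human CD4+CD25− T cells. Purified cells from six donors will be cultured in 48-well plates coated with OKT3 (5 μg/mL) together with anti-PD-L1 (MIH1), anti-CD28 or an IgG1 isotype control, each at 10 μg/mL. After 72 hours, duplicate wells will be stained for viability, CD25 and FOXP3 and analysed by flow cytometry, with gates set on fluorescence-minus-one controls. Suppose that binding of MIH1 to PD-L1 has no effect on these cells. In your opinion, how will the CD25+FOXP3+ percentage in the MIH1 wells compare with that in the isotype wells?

Antibodies adsorb to plastic largely without regard to their antigen specificity, and those coated together compete for a limited surface. A second antibody at 10 μg/mL could therefore reduce the amount of OKT3 bound, which might matter because T cell receptor signal strength influences FOXP3 induction. To create a difference here, however, MIH1 would have to displace substantially more or less OKT3 than the control does. Both are IgG1 antibodies used at the same concentration, so they should compete similarly and leave comparable stimulation in the two sets of wells.

If MIH1 binding has no effect, the CD25+FOXP3+ percentage should be about the same in the MIH1 and isotype wells, within ordinary well-to-well variation. Neither value should be expected to be zero, since conventional human CD4+ T cells upregulate CD25 and can transiently express FOXP3 after anti-CD3 stimulation. Donors may differ considerably in this baseline, so average the duplicates and compare conditions within each donor. The six paired differences should scatter around zero.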